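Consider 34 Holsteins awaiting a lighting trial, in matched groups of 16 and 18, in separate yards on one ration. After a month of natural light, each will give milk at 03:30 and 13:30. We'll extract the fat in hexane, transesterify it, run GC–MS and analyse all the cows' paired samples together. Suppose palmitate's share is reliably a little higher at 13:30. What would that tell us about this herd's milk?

We would conclude that this herd's milk fat varies in composition with milking time under natural light, with palmitate making up slightly more of the fatty acids in the afternoon than before dawn.

We might wonder whether pooling two yards distorts this, since the groups could differ in their usual palmitate levels. But each cow supplies both samples, so any steady difference between cows or yards cancels when we subtract her 03:30 value from her 13:30 value. Matched groups on one ration and under the same light also give us little reason to expect opposing daily patterns. We can therefore use the pooled afternoon rise as the herd's baseline for the lighting trial.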